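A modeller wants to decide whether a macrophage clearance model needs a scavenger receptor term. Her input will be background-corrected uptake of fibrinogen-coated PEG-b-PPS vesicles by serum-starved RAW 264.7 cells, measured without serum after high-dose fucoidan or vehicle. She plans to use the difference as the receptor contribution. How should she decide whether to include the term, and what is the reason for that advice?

Write the measured change as Δ = S − B, where B is uptake blocked and S is any uptake stimulated. Her subtraction yields B only if S is zero. Yet fucoidan increases bare-vesicle uptake under these conditions. That increase is established, but its cause is unknown, and masking of blockade on coated vesicles is only a possibility.

She should therefore measure Δ for bare vesicles at the same dose. If it is positive, a negative coated Δ supports a coating-dependent term without fixing its size. A zero or positive coated Δ cannot establish B = 0, so she should retain the term as unresolved.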